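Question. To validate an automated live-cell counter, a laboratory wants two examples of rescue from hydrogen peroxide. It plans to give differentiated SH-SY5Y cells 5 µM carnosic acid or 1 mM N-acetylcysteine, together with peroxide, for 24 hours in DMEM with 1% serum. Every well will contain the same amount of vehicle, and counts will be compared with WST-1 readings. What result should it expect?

Model answer. Unequal vehicle exposure is the obvious concern, but all wells are matched.

More important is the assumption that two different agents will both perform in one environment. An agent tested far from its preferred conditions looks feeble, as the photocatalyst deazaflavin does when run in a solvent chosen for its competitors, where it decomposes faster. Here the environment is the culture medium, and a missing rescue might be blamed on the counter or the compound.

Expect clear protection from N-acetylcysteine, which works in both DMEM and Neurobasal, but little from carnosic acid. Its protection is hidden in DMEM with 1% serum and appears in Neurobasal without pretreatment, for unknown reasons. The laboratory should switch cells to serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day beforehand, titrate peroxide there, and confirm both rescues by WST-1 and LDH before judging the counter.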